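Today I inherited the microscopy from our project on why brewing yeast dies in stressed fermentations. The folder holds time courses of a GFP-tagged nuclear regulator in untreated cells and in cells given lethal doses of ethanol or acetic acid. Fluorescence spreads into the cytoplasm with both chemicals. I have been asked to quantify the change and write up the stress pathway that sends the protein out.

I cannot assume one pathway, since either chemical might release nuclear proteins indiscriminately while the other acts selectively. I need an identically tagged, similarly sized soluble nuclear protein, ideally a paralog, imaged under both stresses at matching times before lysis. After subtracting background, I will compare each protein's cytoplasmic share of total fluorescence with its untreated range. Wherever both shift, I cannot claim specificity. Wherever ours shifts alone, I can claim selectivity against that partner, for that stress only. With today's folder, I can report redistribution of untested specificity.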